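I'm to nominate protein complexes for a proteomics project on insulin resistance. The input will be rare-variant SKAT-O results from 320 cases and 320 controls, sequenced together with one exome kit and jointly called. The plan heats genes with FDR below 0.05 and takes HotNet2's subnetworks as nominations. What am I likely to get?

Mismatched capture kits would be the obvious fear, but everyone shares one.

What bothers me is admitting only ideal candidates. Real cases are often imperfect, so insisting on the ideal undercounts them. Phospho-motif antibodies come to mind: they bind partial sequence matches too, and counting only full matches overlooks real sites.

My partial matches are causal genes that rank well but miss significance. Left cold, they won't gain enough by diffusion. I should expect fragments of complexes, or a failed run if there are under 20 inputs.

Since HotNet2 only winnows my shortlist, I need a more generous one. Going to 50 or 100 could drop precision below half, and a local FDR inflection is too unsteady to trust. I'll keep network genes with q < 0.5, expecting to fall back on the top 20 when fewer pass. Those get −log p, and the rest get zero.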